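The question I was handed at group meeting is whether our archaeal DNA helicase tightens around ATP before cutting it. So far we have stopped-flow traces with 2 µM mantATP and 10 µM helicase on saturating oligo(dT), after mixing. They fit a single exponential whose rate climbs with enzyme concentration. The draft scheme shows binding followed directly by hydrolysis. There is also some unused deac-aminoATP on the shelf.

Would these traces show tightening if it happened? If cleavage and release follow it quickly, mantADP would leave and dim at the very rate at which tightening brightens the sample. The two could sum to a flat line.

I therefore need both diphosphates' affinities for the DNA-bound helicase. I will fit kobs = kon[diphosphate] + koff, confirm koff by displacement with plain ADP, and compute Kd = koff/kon. From [E]/([E] + Kd), a Kd of 2 µM would leave about 83% bound, while 40 µM would leave only 20%. I will use the label whose product Kd lies well under 10 µM, as long as its triphosphate binds fast and is hydrolyzed.

If a slow phase emerges at the quench-flow cleavage rate, I still won't know which event comes first. For that I need the phase to persist with ATPγS bearing the same dye, under conditions where I detect negligible cleavage.

A difference between dyes would not prove masking, since they may sense different motions. If both products bind weakly, I will model release and leave tightening undecided.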